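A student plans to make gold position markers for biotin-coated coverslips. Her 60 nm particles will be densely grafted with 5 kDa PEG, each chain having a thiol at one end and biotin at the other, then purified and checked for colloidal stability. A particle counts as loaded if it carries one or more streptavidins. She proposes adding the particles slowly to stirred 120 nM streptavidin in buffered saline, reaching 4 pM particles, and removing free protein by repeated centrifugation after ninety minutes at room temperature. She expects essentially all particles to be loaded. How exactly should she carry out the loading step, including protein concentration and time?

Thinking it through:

The proposed concentrations supply 30,000 streptavidins per particle. A 60 nm sphere has about 11,000 square nanometres of surface, so a dense brush carries roughly ten thousand chains. Its outer surface has room for only several hundred to a thousand streptavidins, however, so coating should consume at most about 4 nM of the 120 nM protein.

Could particles remain empty? Some biotins will be buried in the PEG, but every chain carries one and only a single binding event is required. Even if just one percent were accessible, each particle would offer around a hundred sites. Ninety minutes leaves ample margin for hindered binding, and dissociation during washing should be negligible.

Could streptavidin instead bridge particles into clumps that pass for single markers? That is a danger when protein is scarce. At 4 pM, each particle meets another only about once in tens of seconds or longer, whereas protein molecules arrive thousands of times per second. Adding particles slowly to excess protein should coat them before appreciable bridging occurs, and the dense PEG protects against salt aggregation. Leftover free streptavidin could block the coverslip, but the planned washes address that, and bound tetramers should retain outward-facing sites for attachment.

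Essentially complete loading is therefore very likely, and she should proceed as proposed. She should add the particles dropwise to gently stirred 120 nM streptavidin in buffered saline, keeping the added volume small, until they reach 4 pM. After ninety minutes at room temperature, she can remove the free protein by repeated centrifugation and resuspend the particles in fresh buffer.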